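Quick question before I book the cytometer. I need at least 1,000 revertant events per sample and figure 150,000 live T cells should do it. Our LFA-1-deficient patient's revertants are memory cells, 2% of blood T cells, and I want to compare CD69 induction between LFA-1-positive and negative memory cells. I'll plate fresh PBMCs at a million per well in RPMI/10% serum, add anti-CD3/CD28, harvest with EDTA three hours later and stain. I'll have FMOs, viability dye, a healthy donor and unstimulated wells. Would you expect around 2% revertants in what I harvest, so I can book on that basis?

At 2%, 150,000 live T cells would contain about 3,000 revertants. You would miss your target only if their share fell below roughly 0.67%, so what could remove two thirds of them, relative to other T cells, between plating and acquisition?

Three hours is too short for proliferation to change the proportions, and substantial activation-induced death is unlikely that soon in fresh cells. The denominator is also right: your 2% refers to all blood T cells, so gating on memory cells afterwards raises the revertant percentage without reducing their number.

Selective adhesion is the more serious possibility. Stimulation switches LFA-1 into its adhesive state, so revertants could stick to ICAM-bearing monocytes or form clusters while deficient cells stay in suspension. Collecting only loose cells could then deplete precisely the population you want. However, you are harvesting with EDTA, which chelates the divalent cations that LFA-1 needs to bind. That should release those contacts, and the threefold margin leaves room for some incomplete recovery or loss at the singlet gate.

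Could the revertants be present but unrecognisable? Brief activation mainly changes the conformation and clustering of LFA-1, so ordinary staining should still separate positive from deficient cells, helped by your FMOs and healthy donor. Stimulation can dim CD3 staining, but it does so in both populations and is unlikely to hide revertants selectively on the scale required. Memory markers such as CD45RO should change little in that time, and the unstimulated wells already provide a reference for both revertant frequency and baseline CD69.

Is there enough starting material? A million PBMCs will usually include several hundred thousand T cells, making 150,000 realistic after washing losses. The LFA-1-negative memory cells are unlikely to be the limiting group.

Yes, around 2% is a reasonable expectation for this harvest. Book the cytometer for 150,000 live T cells per sample.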